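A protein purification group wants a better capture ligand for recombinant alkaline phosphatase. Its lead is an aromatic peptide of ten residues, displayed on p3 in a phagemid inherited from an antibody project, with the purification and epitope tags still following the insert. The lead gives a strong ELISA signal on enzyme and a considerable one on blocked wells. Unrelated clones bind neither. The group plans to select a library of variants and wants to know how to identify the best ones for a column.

Phage are retained through the entire displayed fusion, so every reading reflects peptide and linker together. Background can arise from the vector, from the peptide itself, or from the peptide combined with the linker. Clean unrelated clones address only the first source. Changing blockers leaves the other two entangled. Separating them requires keeping the peptide and changing the linker, and this must precede selection because sticking to wells also contributes to recovery.

1. Construct signal peptide, lead, three alanines and p3, deleting the tags and amber codon by inverse PCR. Detection with anti-phage antibody makes tags unnecessary. Do not substitute a flexible linker by habit.

2. Since signal depends on particle number, match virion concentrations. Titrate long and short constructs, plus both peptide-free vectors, on enzyme and blocker alone.

3. Lower background with preserved enzyme binding implicates the original fusion, so adopt the short vector. Unchanged background calls for examining plastic and blocker binding. Extend the spacer only if enzyme binding is lost.

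4. Build the library in the validated format, fixing essential positions and varying tolerant ones. The first residue influences signal cleavage, so hold it constant, using glycine if tolerated.

5. Repeated amplification rewards fast growth, so perform two independent single-round selections and deep-sequence the input and eluates.

6. Recovery also depends on starting abundance. Rank whole peptides by enrichment, calculated as eluate frequency divided by input frequency. Check reproducible hits by ELISA, since enriched clones can still bind poorly.

7. Rankings can reverse between formats, so test synthetic peptides on the column support, including the original lead.

The evidence behind the short spacer is thin. It does not establish whether length, tags or the amber codon matters, or that three alanines is optimal. Shortening will not cure an inherently sticky peptide and may hinder access to a recessed site. Step 2 checks whether it helps here.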